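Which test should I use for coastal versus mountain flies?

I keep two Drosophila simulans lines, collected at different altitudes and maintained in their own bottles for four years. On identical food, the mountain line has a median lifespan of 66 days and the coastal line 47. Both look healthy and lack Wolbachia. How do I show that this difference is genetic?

Best answer: Separately kept stocks carry their own viruses, often without symptoms. In D. melanogaster, feces-borne Nora virus is common and may make an uninfected comparator look 30–60% longer-lived. That estimate is tentative, especially for your species, so check before choosing statistics.

Screen both lines by RT-qPCR. If either is positive, give embryos from both three minutes in 3% bleach and two one-minute distilled water rinses. Let fresh food restore bacteria, avoiding feces from untested flies. Allow two generations, retest, and remeasure survival, checking aged flies for reinfection. Only a remaining gap deserves genetic follow-up.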